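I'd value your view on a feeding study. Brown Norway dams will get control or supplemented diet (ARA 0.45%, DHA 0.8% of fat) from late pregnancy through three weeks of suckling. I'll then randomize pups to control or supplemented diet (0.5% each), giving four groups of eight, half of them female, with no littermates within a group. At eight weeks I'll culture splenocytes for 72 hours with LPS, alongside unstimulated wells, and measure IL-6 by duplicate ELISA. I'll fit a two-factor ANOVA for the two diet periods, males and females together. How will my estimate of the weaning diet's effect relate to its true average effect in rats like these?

Let me start with what could push the estimate consistently one way. Pups are randomized to the weaning diet, so their dam and earlier nutrition can't systematically favour either arm. Litter effects often cause trouble in feeding studies, but no group contains littermates. If siblings appear in different groups, that affects the standard error somewhat, without shifting the estimate.

Pooling the sexes is what gives me most pause, since males and females at eight weeks may differ in their IL-6 response to LPS. To bias the diet comparison, though, sex would have to be unevenly distributed, and every group has four of each. A sex difference therefore cancels from the contrast and goes into the residual variation. Adding sex to the model could narrow the interval, but it would leave the diet estimate unchanged. If the sexes respond differently to the diet, you get the average of their two responses, which is what you asked for.

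The same logic applies to the maternal diet. With equal groups, the weaning main effect compares sixteen pups with sixteen, weighting the two maternal backgrounds equally, even if there is an interaction.

Your estimate should therefore be unbiased for the weaning diet's average effect across both sexes and both maternal diets. It will land above or below the truth by chance, with a standard error of roughly a third of the within-group standard deviation.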